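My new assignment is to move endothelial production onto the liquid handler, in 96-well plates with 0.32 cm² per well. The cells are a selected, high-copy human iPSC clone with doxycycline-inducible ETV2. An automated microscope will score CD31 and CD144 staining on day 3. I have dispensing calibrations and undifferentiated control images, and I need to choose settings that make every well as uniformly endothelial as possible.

The easy program would dispense a few thousand cells and add doxycycline to their usual mTeSR. That could leave about a fifth unconverted, and borrowing LaSR from a mesoderm protocol could leave the majority unconverted. What goes into the reservoir deserves my attention first.

I'll fill it with plain DMEM/F12 and 1 µg/mL doxycycline for all three days. I won't add ITS to help survival, because its insulin can cost me purity. The exchange must also be thorough, since leftover mTeSR carries insulin.

Wells will thin out in this medium, so they should begin nearly full. Multiplying 100,000–300,000 cells/cm² by the well area gives 32,000–96,000 cells, dispensed a day earlier onto Matrigel in mTeSR with ROCK inhibitor. If we need more cells, I'll replate and expand after induction.

Findings elsewhere are inconsistent, so my first plate will cross the three media with 32,000, 64,000 and 96,000 cells per well. I'll count double-positive cells, flag colony-like clumps and verify the best condition by flow cytometry.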